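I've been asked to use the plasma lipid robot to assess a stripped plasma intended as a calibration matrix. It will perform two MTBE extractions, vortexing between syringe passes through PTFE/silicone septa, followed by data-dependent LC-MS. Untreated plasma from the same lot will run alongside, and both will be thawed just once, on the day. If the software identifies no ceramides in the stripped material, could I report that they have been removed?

Degradation during repeated thawing comes to mind first, but a single fresh thaw leaves little room for it. What bothers me more is arguing from absence when the method punctures a composite part and then bathes it in solvent. An inert outer layer guarantees nothing after it has been opened. Whatever dissolves from the interior travels with the sample and can drown out its faintest components.

In these vials the needle will fracture the PTFE, and MTBE will take polysiloxanes from the exposed silicone. They can both suppress ceramide ions and win the fragmentation scans needed to identify them. Plentiful ceramides in the untreated plasma might still show while residual ones go unnoticed. I could end up certifying a matrix that would bias every low calibrator.

So I'll change to bare PTFE discs before starting. I expect more than a hundredfold less polysiloxane, although that doesn't tell me my detection limit. They won't close up behind the needle, which is workable if I add labeled standards first, keep the rack near 4°C and avoid delays. I'll need a conical side-port needle as well, since a blunt one could core them. I'll send blanks through every puncture and vortex, and include stripped plasma spiked with a little ceramide. If the spike is identified and the unspiked material stays negative under the discs, I can report that ceramides are below that level.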